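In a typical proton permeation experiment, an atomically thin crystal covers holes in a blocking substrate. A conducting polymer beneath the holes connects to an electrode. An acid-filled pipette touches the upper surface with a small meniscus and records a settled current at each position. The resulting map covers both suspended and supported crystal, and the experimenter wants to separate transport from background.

Steady current requires two steps in series: crossing the crystal and reaching the polymer. As a rough model, I = V/(Rc + Rp), where V is the driving voltage, Rc the crossing resistance and Rp the resistance of the onward path.

Over a hole, Rp is small. On flat support it is effectively infinite, leaving only noise. Under a wrinkle that opens onto a hole, however, Rp can be finite, probably because the cavity holds water. Current can then flow although crystal and substrate are both intact.

If a fraction f of supported pixels carries an extra mean current J, averaging all supported pixels overstates the blank by fJ. Rejecting those pixels as leaks loses real transport instead.

Pixels must therefore be sorted by connection. Image height and adhesion by atomic force microscopy after polymer coating, including neighbouring holes, and overlay the current. Take the blank from flat support away from wrinkles and rims. Report connected active wrinkles separately, and investigate unconnected activity for damage. Observations are few and Rp is not established, so check each wrinkle individually.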